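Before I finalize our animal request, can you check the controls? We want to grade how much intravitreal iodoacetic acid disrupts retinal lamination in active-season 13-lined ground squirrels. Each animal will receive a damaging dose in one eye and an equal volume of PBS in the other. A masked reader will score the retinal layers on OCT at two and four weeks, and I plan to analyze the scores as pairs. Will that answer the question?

Yes, it will. The case in which pairing misleads in these squirrels is sodium nitroprusside at 1.2–1.5 mM in 30 μL, where about half of the PBS-injected opposite eyes also suffer damage. You are using iodoacetic acid, and the PBS eye keeps its retinal layers even when the treated eye is severely affected. It can show temporary thickening of the choroid, but that lies outside the layers you are grading.

1. Randomize which eye receives iodoacetic acid, and use the same injection technique on both sides.
2. Scan several corresponding locations in the two eyes at each visit.
3. Have your reader apply a fixed lamination scale, with the choroid excluded from the score.
4. Summarize the scores for each eye and compare them within animals at each time point, using a paired method suited to ordinal grades. The number of squirrels is your sample size.

You don't need an additional vehicle-only cohort for this question. Submit the request with the PBS-injected fellow eyes as your controls.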